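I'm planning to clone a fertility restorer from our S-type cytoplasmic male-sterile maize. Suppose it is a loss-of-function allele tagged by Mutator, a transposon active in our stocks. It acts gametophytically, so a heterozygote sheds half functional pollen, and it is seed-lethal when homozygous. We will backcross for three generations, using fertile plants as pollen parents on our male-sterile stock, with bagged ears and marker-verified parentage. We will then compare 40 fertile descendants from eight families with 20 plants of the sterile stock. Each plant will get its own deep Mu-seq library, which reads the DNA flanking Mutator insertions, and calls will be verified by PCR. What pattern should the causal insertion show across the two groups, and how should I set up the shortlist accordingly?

Let's start with transmission. In S cytoplasm only pollen carrying a restorer functions, so a heterozygous father passes it to essentially every offspring. The sterile mother supplies a normal allele, which means seed lethality never comes into play. On that reasoning, the insertion should be heterozygous in all 40 fertile plants and absent from all 20 steriles, and it is tempting to filter for exactly that.

What could break the pattern? Stray pollen is covered by your bags and markers. Missed calls should be uncommon with deep individual libraries, and PCR can resolve them. Silent carriers in the sterile stock seem unlikely, since a carrier should shed pollen, though a few stray reads shouldn't disqualify a candidate.

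But your crosses select for any restorer, and Mutator is still active. If losing a gene essential to the seed restores pollen, the mechanism is plausibly impaired mitochondrial gene expression, which many nuclear genes could supply. I also know, as a feature of S maize, that new restorers arise spontaneously at multiple loci. So the mutational target may be large, and your pollen selection would preserve the hits.

Suppose a plant acquires a second, unlinked restorer, perhaps through its mother. Three of its four pollen classes now function, and one of those three lacks your original allele. The resulting offspring is fertile, sheds half good pollen and passes the parentage test. If you use it as a father, its entire family lacks the causal insertion. A strict filter would then discard the right gene, and PCR would only confirm the absence. I can't give you the rate, and a perfect 40 is quite possible, but I wouldn't stake the cloning on it.

I'd expect, fairly confidently, a heterozygous insertion in most or all fertile plants and no steriles, with any exceptions tending to cluster by pedigree. Rank insertions absent from the sterile stock by their frequency among fertiles, keeping those missing from scattered plants or two or three whole families. For a strong candidate, treat verified fertile noncarriers as possible independent restorers and test them for allelism before rejecting it.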